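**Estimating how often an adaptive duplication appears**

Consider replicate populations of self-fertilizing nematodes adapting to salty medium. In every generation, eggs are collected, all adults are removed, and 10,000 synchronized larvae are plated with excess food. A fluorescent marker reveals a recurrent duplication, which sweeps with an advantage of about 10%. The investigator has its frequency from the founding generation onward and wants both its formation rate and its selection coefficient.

The customary analysis is a Wright–Fisher fit, whose weakness is that errors in sweep timing can pass unnoticed into the formation rate. In chemostats, with selection near 0.1, it can overstate that rate about three- to fivefold while fitting well. Those cultures have overlapping generations, nutrient-dependent growth and a start-up phase, all of which the model omits.

These worms experience equally strong selection, but each generation wholly replaces the last, food is plentiful, and the census is fixed from the outset. This is the life cycle that Wright–Fisher describes, so the customary analysis is appropriate.

Set the effective population size to reflect selfing and variation in offspring number. In each model generation, introduce duplications at rate μ, weight genotypes by fitness, form offspring by self-fertilization, and sample the next cohort. Infer μ and the selection coefficient for each replicate under broad priors, then examine the fit and its sensitivity to dominance and competing mutations. Report the estimates and credible intervals as obtained. Dividing by a factor borrowed from continuous culture would introduce an error.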